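Two clean peaks, one free and one calcium-bound, are all that a fluorinated calcium indicator shows in red cells by magnetic resonance at room temperature. A third form, probably stuck to protein, is too broad to notice. It carries calcium too, so uptake comes out low.

I've also been reading about antithrombin as a reporter for a sulfate group on cell-surface sugar chains. It binds only certain motifs, so cells can lose all binding and keep most of the modification. Each method sees a subset, which then gets mistaken for the whole.

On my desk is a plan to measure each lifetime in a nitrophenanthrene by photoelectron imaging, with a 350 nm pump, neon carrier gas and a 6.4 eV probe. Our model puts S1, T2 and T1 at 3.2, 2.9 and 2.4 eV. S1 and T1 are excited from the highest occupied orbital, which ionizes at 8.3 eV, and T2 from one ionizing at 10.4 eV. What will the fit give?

My subset consists of states that can be ionized without moving their hole. S1 should yield electrons of 1.3 eV and T1 of 0.5 eV, but T2 misses by 1.1 eV. It corresponds to the broad peak, or the motif that antithrombin ignores, though only the logic is shared. The fit will probably skip it and, unless T1's own rise is clearly resolved, make arrival in T1 seem too early.

I mustn't read that as T2 emptying faster than it fills. It might hold population for picoseconds while its cation stays beyond my probe. I'll verify all three correlations at the excited-state geometries, and check whether T2 has any low singlet analogue. Before beam time I'll run magic-angle transient absorption in heptane at 350 nm, looking for a picosecond decay with a matching rise. If it's there, I'll pursue the gas-phase lifetime with extreme ultraviolet, near 7.5 eV binding energy.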